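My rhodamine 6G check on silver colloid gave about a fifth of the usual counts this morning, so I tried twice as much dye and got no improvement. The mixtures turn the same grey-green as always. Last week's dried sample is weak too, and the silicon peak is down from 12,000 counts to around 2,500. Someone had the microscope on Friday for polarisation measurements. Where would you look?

I'd look first for a polarisation analyser left in the collection path, or a half-wave plate left in the laser beam. Silicon has dropped by the same factor of five as your rhodamine, which points to the microscope. Your colloid is very probably fine, so go back to the usual dye concentration.

Ask Friday's user what they changed, and check both the physical mounts and the software, since motorised optics can stay selected. Restore the normal configuration and remeasure silicon with your usual objective, settings and wafer orientation. If it returns to about 12,000 counts, run one fresh rhodamine mixture and carry on.

If it stays low, the next suspect is another leftover setting, such as a neutral density filter, a narrower slit or pinhole, or a different grating. Comparing the metadata from an old silicon file with today's is the quickest way to spot these.

After that, measure the laser power at the sample. Low power means a loss on the way in or a weak laser, while normal power points to the collection side, perhaps alignment disturbed when the optics were swapped. Run the automatic alignment if there is one, then hand it to the instrument manager with your silicon and power readings before touching any mirrors.

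Once it's fixed, save the working configuration as a named preset.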